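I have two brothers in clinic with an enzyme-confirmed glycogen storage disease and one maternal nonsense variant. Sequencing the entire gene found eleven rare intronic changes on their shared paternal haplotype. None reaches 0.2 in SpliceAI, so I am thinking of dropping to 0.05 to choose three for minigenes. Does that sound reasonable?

Results like these can arise when a variant damages a branchpoint, which SpliceAI may score at zero. Even 0.05 could miss it.

Check all eleven against experimental and predicted branchpoint maps. Keep substitutions or deletions affecting a branchpoint or the two bases upstream, prioritizing motif loss and changes at the branchpoint or its −2 position, especially at an intron's only site. Separately, flag any acceptor dinucleotide created between branchpoint and natural acceptor, even a weak one. Allocate minigenes to both types whatever SpliceAI says, and look for skipping and retention.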